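Dear colleague,

A glowing protein that responds in a binding assay looks correctly labeled, but it may not be. If its intended cysteine is tied up in a disulfide, long incubation puts maleimide dye on amines instead, and the probe can still work.

Likewise, an enzyme's product can have the right mass and the wrong structure. Extra iron in an oxygenase assay can replace a peroxide ring with an isomer, probably by breaking its oxygen–oxygen bond. Both procedures do unrequested chemistry that the usual check misses.

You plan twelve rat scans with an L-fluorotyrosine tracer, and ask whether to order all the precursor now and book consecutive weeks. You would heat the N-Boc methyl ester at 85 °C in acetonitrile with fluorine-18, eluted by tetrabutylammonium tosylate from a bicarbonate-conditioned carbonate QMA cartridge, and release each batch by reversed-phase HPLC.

You too are relying on a reactive mixture to leave a second sensitive site alone, which invites a disguised by-product. Your alpha proton is as exposed as those amines, and base washed off the resin is your surplus iron, probably causing the inversion. Reversed-phase HPLC would pass the D form as L, and all twelve scans would describe a mixture.

Briefer labeling and less iron can help in those other cases, but a milder eluent does little here. This ester comes out nearly racemic with tosylate or hydroxide. Bicarbonate actually raises the eluate's basicity, so use only a 2 mL water rinse. Protection appears to count for much more, although the evidence is limited: an N-Boc tert-butyl ester loses some purity, while the N-trityl version can keep over 99% enantiomeric excess. Order a little of the latter, and book once chiral HPLC confirms the labeled product.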